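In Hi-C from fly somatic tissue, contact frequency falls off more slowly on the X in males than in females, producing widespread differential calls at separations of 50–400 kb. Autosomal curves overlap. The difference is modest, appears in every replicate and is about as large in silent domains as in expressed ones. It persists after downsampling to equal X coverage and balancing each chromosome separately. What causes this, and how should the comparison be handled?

The likeliest cause is somatic homolog pairing. The two female Xs are paired, whereas the lone male X is probably more flexible and so makes relatively more mid- and long-range contacts. Downsampling and balancing cannot remove a folding difference. Dosage compensation may contribute, but it should favour expressed, MSL-bound domains, which you don't see.

I would handle it in this order:

1. Calculate observed/expected using each sample's own X curve, or normalise by distance with multiHiCcompare on the X separately. Retest with replicates, and expect most calls to disappear.
2. Report the decay difference separately, since that correction also removes any real chromosome-wide change.
3. Check whether the remaining calls are enriched at high-affinity sites or H4K16ac domains, against regions matched for distance and coverage. This is your quickest test for a compensation component.
4. Pairing's share is uncertain, so estimate it by simulating the X as a polymer with and without homolog tethers, keeping chromatin states fixed. A slope shift like yours in both silent and active domains supports pairing. Phased Hi-C from F1 females is an unreliable substitute, because contacts within one X still come from a chromosome that folded while paired.

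If simulation is impractical, see whether an autosomal region made hemizygous by a large deficiency shows the same shift, though its paired flanks make a negative result inconclusive. Until then, avoid attributing the slope to dosage compensation.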